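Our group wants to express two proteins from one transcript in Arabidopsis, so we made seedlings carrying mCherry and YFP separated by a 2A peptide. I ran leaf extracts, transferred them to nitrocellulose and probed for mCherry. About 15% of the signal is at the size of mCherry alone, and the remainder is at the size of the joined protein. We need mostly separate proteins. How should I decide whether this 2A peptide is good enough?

Measure separation from the YFP side before rejecting it. An mCherry blot can miss much of the free protein relative to the fusion, so 15% could conceal mostly separate proteins. Probe those extracts with anti-GFP and compare free/(free + joined) between antibodies. Since these similarly sized products could both be lost, also run unheated extract on a gel and scan its fluorescence directly, without transfer. The bias is not established for plant extracts, and these checks will show whether it affects yours. Until then, treat 15% as a possible several-fold underestimate.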